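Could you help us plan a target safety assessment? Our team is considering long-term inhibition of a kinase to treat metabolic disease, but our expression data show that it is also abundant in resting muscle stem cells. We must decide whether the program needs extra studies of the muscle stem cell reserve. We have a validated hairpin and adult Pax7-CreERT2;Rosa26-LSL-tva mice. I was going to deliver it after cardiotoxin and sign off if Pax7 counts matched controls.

A quick sign-off could clear a target that actually maintains quiescence. Cardiotoxin activates satellite cells in both groups, and Pax7 totals can remain level while cells leave rest.

Use undamaged muscle. RCAS favors proliferating cells, but repeated doses through the circulation can still transduce a scorable population. Three days after tamoxifen, start three daily tail-vein injections of concentrated RCASBP(A) encoding mCherry and your hairpin or a scrambled one. Verify in a subset that fibers are unlabeled at 72 hours. Three weeks after dosing, fix freshly collected muscle and image mCherry and laminin with Pax7 or MyoD.

Require control-labeled single cells to be over 95% Pax7+ and under 5% MyoD+. Then compare, by mouse, the MyoD+ fraction and labeled fibers divided by labeled single cells. Increases in both justify the extra studies. A negative result cannot clear the whole pool, because you may have sampled a subpopulation.

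Experience elsewhere is uneven, so confirm adequate labeling in a pilot, with TVA-negative animals for background and EdU during injections to reveal selection for dividing cells.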